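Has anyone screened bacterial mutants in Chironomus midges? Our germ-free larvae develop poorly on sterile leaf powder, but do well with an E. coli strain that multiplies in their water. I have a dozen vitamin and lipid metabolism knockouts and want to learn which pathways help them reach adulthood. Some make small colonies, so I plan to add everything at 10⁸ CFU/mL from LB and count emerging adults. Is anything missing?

I would make about 10³ CFU/mL your main condition. Larvae that digest bacteria can probably live partly off a heavy LB-grown inoculum, making a deficient strain look as good as its parent. Starting sparse forces the bacteria to build their biomass from your leaf powder. This rests on limited mosquito evidence, so compare doses in your midges.

Try wild type at 10³, 10⁴, 10⁶ and 10⁸, with uninoculated controls, and pick the lowest dependable dose. Then test the whole dozen there, washing the cells, plating to verify delivery and keeping food equal. Use 10⁸ to see whether extra biomass rescues any defect.

Deal with your small-colony strains by following CFU in the water and in washed larvae through the last instar. Fewer adults despite normal counts suggests a metabolic contribution, which complementation can confirm. Fewer adults with low counts is ambiguous and needs intermediate doses. Any vitamin mutant that cannot multiply in the water is unsuitable for a low start. Normal emergence at 10⁸ alone never clears a pathway.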